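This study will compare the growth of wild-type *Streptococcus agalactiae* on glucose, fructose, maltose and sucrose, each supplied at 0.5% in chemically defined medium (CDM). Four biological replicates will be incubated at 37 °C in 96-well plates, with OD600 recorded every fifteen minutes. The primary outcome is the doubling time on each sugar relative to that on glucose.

**Eligible cultures.** No inoculum may have spent a night in CDM. As few as one to three such cultures can enrich mutants of the fatty acid synthesis repressor FabT, inflating apparent wild-type growth. Separate colonies will instead grow overnight in Todd Hewitt (TH), then in fresh TH to OD600 0.4. After two sugar-free CDM washes, they will seed test wells and no-sugar controls at 0.05.

**Estimation.** Doubling time will equal ln(2) divided by the steady slope of ln(OD), omitting the initial one or two doublings. We will also report lag and CDM generations, calculated as log2(final OD/starting OD).

**Genotype.** We will sequence *fabT* from whole-population pellets of every inoculum and endpoint. Mixed traces will be flagged, with mutant fraction estimated as the mutant peak's share of the combined peak height. Flagged, late-growing or discordant cultures will be retested after regrowth in TH.

**Limitations.** Individual variants under roughly 15–20% may escape detection. Evidence for this selection is confined to one strain background and recipe, and its effect on sugar rankings is unknown.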